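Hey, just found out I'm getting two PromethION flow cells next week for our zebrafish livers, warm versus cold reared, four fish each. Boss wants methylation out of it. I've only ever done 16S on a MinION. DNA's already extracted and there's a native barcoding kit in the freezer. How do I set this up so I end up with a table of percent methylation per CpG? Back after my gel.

Barcode all eight fish, pool them, and run that pool on both flow cells so temperature isn't confounded with flow cell. Methylation comes from the raw signal, so skip any PCR, which erases it. Expect roughly 12 to 18x per fish.

Today, check that the kit is V14 (SQK-NBD114.24 or .96) to match R10.4.1 cells, and check the DNA by Qubit and gel. Ideally you want 1 µg per fish, RNA-free and mostly above 10 kb. Follow the genomic DNA native barcoding protocol with equal inputs and similar fragment sizes, making enough for both cells. Save leftover library for a wash and reload after about a day.

In MinKNOW, run for 72 hours with high or super accuracy basecalling, barcoding, CpG-context 5mC/5hmC calling, and alignment to GRCz11. Keep the POD5 files so you can basecall again, allowing 2 to 3 TB. Choose BAM output, because the usual FASTQ route loses the methylation tags.

Merge, sort and index each fish's BAMs with samtools, then run:

`modkit pileup fish1.bam fish1.bed --ref GRCz11.fa --cpg --combine-strands --combine-mods`

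Newer versions may also ask for `--modified-bases`, so check the help. That file is your table, with coverage in column 10 and percent methylation (5mC plus 5hmC) in column 11. Record each fish's sex too, since it strongly affects zebrafish liver.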